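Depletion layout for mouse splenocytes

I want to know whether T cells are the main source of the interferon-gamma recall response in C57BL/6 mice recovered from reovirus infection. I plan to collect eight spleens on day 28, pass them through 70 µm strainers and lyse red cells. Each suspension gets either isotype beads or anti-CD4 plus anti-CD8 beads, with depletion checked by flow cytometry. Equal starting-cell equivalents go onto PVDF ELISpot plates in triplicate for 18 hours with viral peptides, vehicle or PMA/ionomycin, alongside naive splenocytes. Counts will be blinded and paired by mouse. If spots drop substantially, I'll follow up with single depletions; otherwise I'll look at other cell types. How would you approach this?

Bead depletion followed by ELISpot requires that the responding cells display the targeted markers and that antigen presentation survives their removal. Fresh mouse spleen is standard material for both steps. By day 28, acute reovirus infection should have resolved, and memory T cells should carry ample CD4 or CD8. The flow check will reveal incomplete removal, assuming the usual staining with CD3 or non-competing clones.

The beads will also remove some dendritic cells, since splenic subsets express CD4 or CD8 alpha. That could matter with whole virus or protein requiring processing, but peptides can be presented by the many B cells and other presenting cells that remain. Artificial enrichment of the surviving populations is also covered, because plating equal starting-cell equivalents keeps their numbers per well comparable between arms. Isotype beads account for handling losses.

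Natural killer cells could produce some spots in response to cytokines from T cells, so a fall strictly shows dependence on T cells. With an 18-hour peptide stimulation, however, direct T-cell secretion is much the likelier main source, and vehicle and naive wells will expose spontaneous or nonspecific release. Peptides inherently favour T cells, which means the conclusion applies to peptide recall rather than to all interferon-gamma made during infection. The PMA/ionomycin signal will probably fall after depletion too, but that is expected when major producers are removed, and remaining natural killer cells should still demonstrate that the preparation is functional.

No feature of these cells or this infection seems likely to undermine the comparison, so go ahead as planned. A substantial paired drop would support T cells as the main source with good confidence, and single depletions are the right next step.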